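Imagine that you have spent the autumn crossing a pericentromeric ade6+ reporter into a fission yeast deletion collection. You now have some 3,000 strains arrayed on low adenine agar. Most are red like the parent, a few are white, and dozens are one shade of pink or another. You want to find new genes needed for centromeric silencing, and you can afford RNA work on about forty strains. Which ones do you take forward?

You will be tempted to take the whites and top up with pinks. The whites are fine, because colour and growth find strong defects about equally well. The pinks are where you lose your money. Expect only about one in ten to be a known silencing mutant, against roughly four in ten for intermediate growth without adenine. Perhaps many deletions simply alter pigment, although that is untested.

So pin the collection in quadruplicate on PMG lacking adenine, alongside wild type, clr4Δ and sir2Δ. Give it about five days at 32°C, until sir2Δ pulls away from wild type. Call strong growth 1, intermediate growth 2, slightly more than wild type 3, and wild type 4. Now take every 1 and every 2. What if one of them was red? Take it. What if you have places left? You owe none of them to the pinks.

This rule rests on limited evidence, so see where your known silencing genes fall, and go further down if they keep appearing. Then confirm the deletions by PCR and measure native centromeric transcripts.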